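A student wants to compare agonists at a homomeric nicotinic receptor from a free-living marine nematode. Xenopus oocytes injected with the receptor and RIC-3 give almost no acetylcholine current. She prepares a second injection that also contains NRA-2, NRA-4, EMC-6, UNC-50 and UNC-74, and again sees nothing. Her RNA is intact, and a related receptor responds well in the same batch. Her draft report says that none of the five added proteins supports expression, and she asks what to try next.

Her draft could wrongly dismiss the very protein she needs.

**Question 1. Why does the result fail to exclude the five proteins?**

Their effects do not simply add up. Proteins that each rescue a receptor can reduce or eliminate its current when combined, even presumed partners such as NRA-2 and NRA-4. An incomplete, overexpressed set may disrupt assembly, or the extra RNA may compete for translation. She has shown only that this mixture fails.

**Question 2. How should she repeat the screen?**

She should use receptor plus RIC-3 as the baseline and retain her positive control. Most oocytes should go to three groups, each adding just one of NRA-2, NRA-4 or EMC-6. NRA-2 has the strongest support, while UNC-50, UNC-74, EAT-18 and MOLO-1 can wait. These priorities rest mainly on one receptor, so her own comparison should decide.

She should inject 12.5 ng of each cRNA in 50 nL and test 12 to 15 oocytes per group with 100 µM acetylcholine, expecting variable currents of tens of nanoamperes. Groups must be compared on the same day and followed to at least day three, because day-two currents may be only half as large.

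**Question 3. How does she get from there to agonist curves?**

She confirms the best group in a new batch, then adds further proteins individually, keeping a combination only if it outperforms the best single addition. If all single additions fail, she tries pairs. Equalizing total RNA with an unrelated cRNA separates interference from overload.

If currents remain too small, she substitutes the large intracellular loop of a well-expressing relative and screens again. She also makes the reciprocal chimera and compares it with that relative. A swap can preserve the broad agonist profile while shifting EC50 values and Hill slopes about twofold and altering the relative DMPP response, so chimera pharmacology is approximate.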